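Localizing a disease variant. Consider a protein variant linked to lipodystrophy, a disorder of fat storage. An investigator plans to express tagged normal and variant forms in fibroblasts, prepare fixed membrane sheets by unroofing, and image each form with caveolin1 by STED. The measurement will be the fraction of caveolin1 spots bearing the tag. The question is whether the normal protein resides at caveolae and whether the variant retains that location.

Before interpreting any partial overlap as residence, verify it by staining the endogenous protein and registering the STED image to a platinum replica electron micrograph. The variant will need cells that carry it natively. Fluorescence percentages cannot substitute, because similar values conceal different distributions. On fibroblast sheets, caveolar EHBP1 and an overexpressed dynamin2 mutant concentrated at clathrin sites each overlap roughly 20% of caveolae. Matching scores for the normal and variant forms therefore need not mean matching locations.

A simpler screen shows which forms merit replica work. Include clathrin as a third label, and score several hundred individual caveolae from several cells, provisionally requiring 150 nm between their edges and clathrin. For each form, compare these with caveola-free areas matched in size and clathrin distance. Without a clear excess, record no detectable association away from clathrin, leaving nearby overlap uninterpreted.

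Advance any form with a clear excess to correlative imaging, and describe the variant as retaining caveolar localization only when both forms are confirmed.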